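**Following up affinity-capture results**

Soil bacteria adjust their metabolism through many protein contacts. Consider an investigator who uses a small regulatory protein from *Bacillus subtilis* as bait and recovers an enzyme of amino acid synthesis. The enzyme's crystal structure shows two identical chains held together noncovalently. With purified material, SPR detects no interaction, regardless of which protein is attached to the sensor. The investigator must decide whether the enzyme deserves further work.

Exchanging the partners addresses obstruction by the chip, but does nothing about obstruction by a second subunit. A site within the dimer interface may be available on unpaired chains in lysate and almost absent from a concentrated preparation. The single chain must therefore be tested before the hit is dismissed.

Attach the enzyme by gentle, low-density amine coupling, so that most dimers are anchored through one chain. Expose it to 10 mm glycine (10 millimolar) for 30–60 seconds, beginning at pH 3 and proceeding toward pH 2 only if required. The unanchored chains wash away. Since SPR reports mass, the immobilized signal should fall by half once running buffer returns. Unless it does, a subsequent negative is inconclusive.

Now titrate the bait again. A concentration-dependent response justifies keeping the enzyme, provided that controls with unrelated analytes and an unrelated acid-treated protein remain blank. No response on a verified monomer surface justifies rejection.

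The procedure has a narrow evidence base and does not demonstrate function in vivo. It cannot be used for covalently joined or irreversibly unfolding subunits.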